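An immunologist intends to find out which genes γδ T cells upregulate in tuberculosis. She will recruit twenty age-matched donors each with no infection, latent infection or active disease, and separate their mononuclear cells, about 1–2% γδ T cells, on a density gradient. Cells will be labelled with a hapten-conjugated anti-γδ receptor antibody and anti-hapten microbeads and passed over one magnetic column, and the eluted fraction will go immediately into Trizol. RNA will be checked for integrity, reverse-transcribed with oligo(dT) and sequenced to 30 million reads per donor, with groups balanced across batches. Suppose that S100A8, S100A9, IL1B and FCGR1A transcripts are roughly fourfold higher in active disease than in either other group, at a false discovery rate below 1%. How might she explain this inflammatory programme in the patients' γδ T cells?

I notice that S100A8, S100A9, IL1B and FCGR1A are all characteristic of monocytes and neutrophils. If the interpretation were wrong, RNA integrity, sequencing depth and batch balance would still look fine, because none checks which cells entered the Trizol.

Could carryover be large enough? Starting at 1–2% γδ T cells, retaining just 0.5% of the other cells leaves roughly 20–35% contamination. Monocytes are sticky and bind antibodies through Fc receptors, making them likely passengers on a single column. They express these genes at levels orders of magnitude above T cells, so even a few percent could supply nearly all the reads. Active tuberculosis also increases monocyte abundance and activation, and adds low-density neutrophils to the mononuclear layer. That could easily produce a consistent fourfold difference with an excellent false discovery rate.

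I would read this as most likely myeloid carryover that differs with disease, and would not yet propose a γδ inflammatory programme. She should look for accompanying CD14, LYZ, CSF1R and FCGR3B reads and measure eluate purity by flow cytometry. She should then sort live, single CD3-positive, γδ-receptor-positive cells, excluding CD14 and CD15, and see whether the signal survives. I expect most of it to disappear.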